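In at least one wild-type E. coli strain, nanopore direct RNA sequencing detects only one of the two m6A sites in 23S rRNA. With RNA002 chemistry and Guppy basecalling, ELIGOS calls A2030 against unmodified in vitro transcripts but misses A1618, although both are methylated. It also misses the three rRNA m5C sites and 16S m4Cm1402. Reading a missing call as a missing modification would therefore have you report losses in normal cells.

The likely explanation for the A1618 miss is that the same modification is harder to detect there, although lower methylation in the sequenced molecules remains possible. The A2030 signal comes from methylation at that site, which is RlmJ's target.

The 23S pattern holds at 37°C and after brief heat stress, but results differ between labs, so check it in your own system, especially with another strain, chemistry or basecaller. By default, process the wild-type parent identically and treat every missing call as undetermined.

To check a site, downsample each wild-type replicate to your test sample's depth there, which must be at least 20 reads, and run it separately against the unmodified control. Inspect 10 nucleotides on either side, since signals can be offset or spill over from neighbouring modifications. If the site is called every time, with no neighbour explaining the signal, treat its absence in your test sample as a candidate loss. Otherwise, leave it undetermined and use another method.

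For m6A, one workable method is the SELECT qPCR assay, which detects both sites, though A1618 only narrowly. Use 100 ng of total RNA and normalise to a nearby unmodified A. Score a site as methylated if, after normalisation, it amplifies at least one cycle later than in unmodified or knockout RNA. SELECT's sensitivity to partial loss is unproven, and a near-parental nanopore error rate does not exclude partial loss either.

For m5C, use CHEUI. Require a stoichiometry difference of at least 0.1, an adjusted P of at most 0.05, and a probability of at least 0.9999 in native RNA and below 0.999 in the control. This recovers 16S C967 and 23S C1962, while C1407 and m4Cm1402 need looser thresholds. CHEUI also flags other cytidine modifications and neighbouring bases, so its calls do not identify the chemistry.

If A2030 is reliably called in your parent and missing from your sample, suspect reduced RlmJ methylation and confirm it by running SELECT on both. If the parent lacks a call too, draw no conclusion from its absence.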